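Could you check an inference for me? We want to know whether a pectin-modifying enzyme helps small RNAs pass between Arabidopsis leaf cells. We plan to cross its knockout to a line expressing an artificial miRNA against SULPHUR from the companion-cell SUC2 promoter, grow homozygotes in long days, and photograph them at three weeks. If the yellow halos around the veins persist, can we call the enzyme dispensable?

A halo records that RNA arrived, but not how it travelled. Whenever two routes lead to one outcome, the survivor can make a broken route look unimportant. Certain inhibitors, for instance, curb mouse blood stem cell expansion in one medium yet seem inert in another, possibly because inflammatory signals there replace the blocked one.

Your RNA starts beside the phloem. It enters sieve elements in older leaves, mostly through primary plasmodesmata, and unloads in young ones. That delivery probably sustains halos when secondary plasmodesmata, the channels added across existing walls, are defective. So no: you could dismiss an enzyme that matters considerably.

Cross the knockout to a line expressing the miRNA from the epidermal ATML1 promoter. The epidermis has little chlorophyll, so visible bleaching requires passage through secondary plasmodesmata into the mesophyll. Look for partial regreening of the blade, measured as chlorotic area over rosette area against the parent. Ideally, SULPHUR mRNA will stay at parental levels in isolated epidermis while rising in whole leaves.

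Should the knockout contain less miRNA, keep it, since some movement mutants do. Compare its mesophyll/epidermis miRNA ratio with the parent's, and take a lower value as evidence of impaired movement.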